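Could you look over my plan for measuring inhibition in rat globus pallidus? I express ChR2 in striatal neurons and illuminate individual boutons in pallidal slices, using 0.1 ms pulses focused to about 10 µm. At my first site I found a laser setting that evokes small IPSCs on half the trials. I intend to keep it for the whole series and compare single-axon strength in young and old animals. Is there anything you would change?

I would give each bouton its own setting, above threshold. With marginal light, a terminal may release only about one vesicle, after a long and variable delay. Your successes could therefore understate the connection two- to threefold. The energy needed can also differ about twentyfold among sites, so a difference in expression could pass for an effect of age.

At each site, work upward from ineffective pulses, with 80–100 repeats per energy and a detection window of at least 10 ms. Graph success size, failure rate, latency and latency SD. Select the first energy at which size and failures have both stopped changing and onsets cluster tightly. Use only those plateau responses in your age comparison, even if some failures persist.

Rely on tight focus to keep to one axon. At the selected energy, walk the spot away 2 µm at a time and confirm that the IPSC disappears within roughly 10 µm.

The evidence comes mainly from one cerebellar synapse, and labs disagree, so use your first few curves to see whether striatal boutons behave this way.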